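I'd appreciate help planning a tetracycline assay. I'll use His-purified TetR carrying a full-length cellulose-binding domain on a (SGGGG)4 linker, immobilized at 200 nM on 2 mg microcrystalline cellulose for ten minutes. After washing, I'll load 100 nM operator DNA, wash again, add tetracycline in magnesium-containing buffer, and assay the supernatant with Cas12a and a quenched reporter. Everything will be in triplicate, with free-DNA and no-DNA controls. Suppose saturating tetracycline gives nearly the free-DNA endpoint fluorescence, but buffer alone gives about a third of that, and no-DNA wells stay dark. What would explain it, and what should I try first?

Let's start with the dark no-DNA wells, which tell us the background needs operator DNA. Some is reaching the supernatant without tetracycline.

Could the cellulose-binding domain be obstructing TetR? It would have to weaken binding badly or prevent induction, but we retain DNA through washing and release it with tetracycline. With that behaviour and a long flexible linker, obstruction is an unlikely explanation.

Ordinary carryover and dissociation fit better. If 200 nM refers to monomer, we have at most 100 nM dimer for 100 nM operator, so there is no spare capacity. Unbound DNA lingers in the pellet, and some bound DNA comes off in fresh buffer. Because Cas12a turns over many reporters and the positive wells may have plateaued, a third of the fluorescence could represent far less than a third of the DNA.

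We most likely have a working sensor with a small, amplified leak. I'd first add several washes in tetracycline-free assay buffer after loading, assay each wash, and read initial rates against a free-DNA dilution series. Falling background with preserved induction would confirm carryover. If background levels off, we should lower operator to roughly 10 to 25 nM and shorten the release incubation, before considering any redesign of the fusion.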